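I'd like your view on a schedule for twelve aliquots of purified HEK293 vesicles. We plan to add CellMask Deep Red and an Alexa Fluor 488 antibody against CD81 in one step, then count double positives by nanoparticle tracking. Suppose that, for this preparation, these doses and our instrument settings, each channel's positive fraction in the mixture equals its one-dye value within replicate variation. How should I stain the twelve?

Add both labels in one step. Staggered addition is needed for MitoLite Deep Red and concanavalin A, because co-incubating them with JAr or follicular fluid vesicles leaves hardly any MitoLite signal in particle tracking. For another pair, the deciding question is whether each channel matches its single stain, and yours do under the very conditions you will use.

Keep the doses, volumes, incubation and settings fixed. Divide each fluorescent concentration, including that of the double positives, by the scatter concentration, and run all twelve aliquots with the combined stain.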